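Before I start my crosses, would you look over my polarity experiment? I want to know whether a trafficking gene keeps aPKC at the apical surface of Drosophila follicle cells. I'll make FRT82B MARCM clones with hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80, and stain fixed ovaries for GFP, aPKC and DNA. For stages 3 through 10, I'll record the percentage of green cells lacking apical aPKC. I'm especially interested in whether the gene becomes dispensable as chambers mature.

Your design could make the gene look dispensable even if it isn't. In one set of actin-Gal4/tub-Gal80 stocks, with antibody-amplified GFP, some follicle cells show apparently leaky signal from stage 6 onward. Non-mutant green cells would lower your percentage in exactly those older chambers. Stronger Gal4 activity or patchy Gal80 might explain it, but neither is established, and your stocks may behave differently.

1. Stage every chamber before scoring. Base the initial analysis on stages 3–5, alongside wild-type control clones. That is a workable window, although it is not proven entirely free of leak.
2. To go later, raise controls lacking only FLP. This is the most important addition. Match Gal80 copy number, because a second copy could mask leak, and keep heat shock, temperature, gentle dissection, staining and imaging identical.
3. Tally green follicle cells by stage in both groups. A stage passes if controls stay dark while experimental flies show clones. Green controls make GFP alone unreliable there, without revealing the mechanism.
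4. For stages that fail, mark clones by loss of ubiquitin-driven nuclear RFP. This bypasses Gal80 and works at stages 9–10, though it has not been shown to be more accurate overall.
5. Separate those ovarioles gently with needles, and pipette only after fixation, with 1000 µl tips. Damage removes the marker and some other proteins, so a patch missing both RFP and aPKC is not necessarily mutant.
6. Screen even carefully handled samples. Exclude patches with condensed DNA and diffuse nuclear signals. False clones often look healthy, so also suspect residual RFP or dimmed adjacent nurse cells. Seek a brighter twin spot outside the polar and stalk cells, and learn the appearance of damage from identically handled ovaries that cannot form clones.

Build your comparison from stages 3–5 and the later stages that pass. Score the rest by RFP loss, or leave them out.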